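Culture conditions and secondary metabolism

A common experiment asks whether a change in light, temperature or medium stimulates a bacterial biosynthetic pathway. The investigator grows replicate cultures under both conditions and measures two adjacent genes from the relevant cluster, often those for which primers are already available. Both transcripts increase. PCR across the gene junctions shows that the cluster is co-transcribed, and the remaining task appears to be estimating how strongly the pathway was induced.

These results establish an increase in two transcripts. Junction products show that some continuous RNA exists, but leave room for internal promoters, premature termination and unequal stability. Tailoring or export transcripts can thus become more abundant while core synthesis transcripts, and the product, decline. The evidence for this behavior is narrow and its cause unconfirmed, so agreement must be examined in each strain and treatment.

Obtain a separate measurement for every gene, by qPCR or RNA-seq, from the onset of treatment into recovery. Quantify product per cell and physiological stress in the same samples. For fully efficient qPCR assays, normalize by subtracting the mean reference Cq, then subtract the treated value from the control value to obtain log2 fold change. Display each gene's trajectory with its confidence intervals.

Agreement is assessed with a mixed model crossing gene, treatment and time, with culture and RNA sample as random effects. If the treatment effect depends on the gene, report the genes individually and identify those that follow the product. Reserve "pathway induction" for a cluster that rises together.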